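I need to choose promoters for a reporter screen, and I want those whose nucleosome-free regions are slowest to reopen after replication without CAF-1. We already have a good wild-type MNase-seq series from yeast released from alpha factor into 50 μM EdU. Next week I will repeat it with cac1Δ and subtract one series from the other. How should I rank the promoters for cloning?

Change the labelling first. That EdU dose can provoke checkpoint signalling and cripple S phase in cac1Δ, so your ranking could reflect stress. The evidence is only qualitative, but you can check DNA content and Rad53 phosphorylation with and without EdU.

Run both strains afresh. Grow them with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest, transfer to light medium, and release without EdU. Band the MNase fragments in CsCl, then sequence replicated heavy-light and unreplicated heavy-heavy DNA. Rank promoters by how much longer those fractions differ in the mutant, accepting that you will miss roughly the first five minutes.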